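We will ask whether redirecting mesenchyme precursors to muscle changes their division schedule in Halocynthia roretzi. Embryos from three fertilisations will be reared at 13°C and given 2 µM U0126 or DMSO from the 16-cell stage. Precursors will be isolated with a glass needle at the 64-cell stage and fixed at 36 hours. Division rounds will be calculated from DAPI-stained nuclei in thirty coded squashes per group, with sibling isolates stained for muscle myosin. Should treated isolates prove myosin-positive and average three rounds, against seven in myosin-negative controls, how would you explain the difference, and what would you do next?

Consider what the precursor experiences. It inherits the muscle determinant macho-1, and around the 32-cell stage receives FGF from neighbouring endoderm, which diverts it to mesenchyme. U0126 arrives beforehand, so ERK stays quiet and the muscle programme proceeds. The control cell has already been induced when your needle isolates it. Both then live on their own yolk, without needing external growth factors to cleave, and by 36 hours have had time to differentiate.

Could the treated cell simply be unable to divide without MEK? The drug would have to remove four rounds, reducing about 128 descendants to eight, while permitting the earlier cleavages and muscle differentiation. That is unlikely, because these cleavages run largely on maternal supplies. Moreover, three rounds is just what a normal primary muscle precursor completes after the 64-cell stage. Myosin alone would not exclude arrest, since cleavage-arrested ascidian cells can express it, but general inhibition would have to land coincidentally on the muscle number.

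I would therefore conclude that the cell, deprived of induction, adopts the muscle division programme along with muscle fate, stopping after about nine rounds from fertilisation instead of thirteen. Next, I would film isolates to see whether they divide on time and then stop, and add U0126 after induction is complete, expecting mesenchyme fate and near-normal counts. Then I would misexpress the muscle regulator Tbx6 without the drug, and knock it down in treated embryos, to ask whether it links fate to cell-cycle exit, perhaps through a Cdk inhibitor.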